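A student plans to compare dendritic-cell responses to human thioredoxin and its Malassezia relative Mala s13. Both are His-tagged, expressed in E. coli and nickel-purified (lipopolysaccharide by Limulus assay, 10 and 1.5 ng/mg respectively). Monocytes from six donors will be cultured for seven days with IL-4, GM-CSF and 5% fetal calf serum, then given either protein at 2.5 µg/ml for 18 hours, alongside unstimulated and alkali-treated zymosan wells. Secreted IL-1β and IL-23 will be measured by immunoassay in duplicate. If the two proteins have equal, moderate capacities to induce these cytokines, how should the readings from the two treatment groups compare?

Monocyte-derived dendritic cells make IL-23 after fairly strong stimulation of their innate receptors, and IL-1β release requires both production of its precursor and processing of it. Lipopolysaccharide carried over from E. coli can contribute through TLR4, and the thioredoxin preparation contains nearly seven times as much as Mala s13, so it is worth working out what the cells actually receive.

At 2.5 µg/ml of protein, 10 ng/mg gives 25 pg/ml of lipopolysaccharide, and 1.5 ng/mg gives about 4 pg/ml. To separate the groups, the higher amount would have to induce substantial IL-1β or IL-23. Fresh monocytes can respond to such traces, but after seven days in IL-4 and GM-CSF the cells have lost most of their CD14 and are less sensitive, even with serum present. Lipopolysaccharide is normally used at roughly 10–100 ng/ml to activate them, hundreds to thousands of times more than here, and even then it releases little IL-1β on its own. These traces should add little beside a moderate response to the proteins.

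The two treatment groups should therefore give similar readings for each cytokine, both above the unstimulated wells and probably below zymosan, particularly for IL-23. Absolute concentrations may vary considerably among the six donors, so the duplicates should be averaged and the proteins compared within each donor, where neither should come out consistently higher.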